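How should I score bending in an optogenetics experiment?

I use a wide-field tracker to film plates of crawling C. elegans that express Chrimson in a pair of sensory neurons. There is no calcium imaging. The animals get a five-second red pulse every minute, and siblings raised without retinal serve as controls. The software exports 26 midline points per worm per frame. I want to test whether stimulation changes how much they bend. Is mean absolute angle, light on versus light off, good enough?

It can give you a false negative. That number blends the regular crawling wave with turning bends. When one strengthens the other usually weakens, so your light could reorganize the gait while barely moving the mean. Keeping the signs or testing stroke phase may not help, since amplitude can change on both sides and throughout the cycle.

Here is how to pull the two apart.

1. Convert your points to a vector θ of 24 signed angles.
2. Run PCA on pooled wild-type frames containing both runs and turns. The components are called eigenworms. Keep them fixed for all groups, or your amplitudes won't be comparable.
3. Calculate the first two scores, a₁ = θ·e₁ and a₂ = θ·e₂. The wave is u = a₁e₁ + a₂e₂, and turning is all of r = θ − u.
4. Sum absolute values along the body to get U from u and T from r. Get total bending directly from θ, as adding U and T won't generally reproduce it.
5. Select forward movement. Your pulses may trigger reversals or pauses, which you should score separately.
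6. Average U, T and the total around light onset, just as an imager would around calcium peaks. Try windows of one to two seconds on either side, then adapt them to the response duration.
7. Check consistency across animals and plates, and compare with shifted pulse times and your no-retinal siblings.

Support for this comes from one imaged neuron and from behavior under gradual oxygen changes, so validate it on your rig. Four eigenworms should capture around 85% of the variance or better. A position-by-time plot of u should show travelling stripes whose frequency rises with speed, and T should increase where tracks curve. Watch the video wherever T is large, because collisions and bad skeletons end up there too.

If U and T diverge, report one shift in bending style. If neither moves, your null result is much better founded.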